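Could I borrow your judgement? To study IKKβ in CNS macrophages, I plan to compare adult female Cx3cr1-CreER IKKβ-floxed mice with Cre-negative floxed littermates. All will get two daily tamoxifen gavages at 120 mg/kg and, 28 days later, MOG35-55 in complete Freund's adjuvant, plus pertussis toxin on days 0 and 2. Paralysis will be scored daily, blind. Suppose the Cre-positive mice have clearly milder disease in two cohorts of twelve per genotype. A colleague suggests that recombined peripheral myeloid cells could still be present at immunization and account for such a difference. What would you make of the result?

Let's start with what the tamoxifen washout was built on: healthy adult mice, in which microglia renew themselves locally while monocytes are replaced from marrow stem cells that don't express Cx3cr1. It relies on that turnover finishing before the challenge. Our mice are unchallenged adults throughout the wait, so they fit.

Now we can size up your colleague's concern. Classical monocytes circulate for roughly a day, and nonclassical monocytes and most dendritic cells last days to a couple of weeks. Even allowing a week for tamoxifen to clear, we have three weeks of replacement. To blunt disease, recombined cells would need to form a substantial share of those priming T cells or entering the cord, yet few should remain, and adjuvant will draw fresh, intact cells from the marrow. Some long-lived macrophages in gut, skin and nerves do stay recombined, but they are much less plausible drivers of this paralysis.

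We should also ask about the Cre allele, since the usual knock-in removes one copy of Cx3cr1. That would have to be clearly protective on its own. Heterozygotes develop EAE readily, and complete loss tends to worsen it, so this is an unlikely explanation.

We can therefore read the result as good evidence that IKKβ in long-lived Cx3cr1-expressing cells, most likely CNS macrophages, promotes disease. That includes border-associated macrophages as well as microglia. Showing deletion in sorted microglia and an intact allele in blood monocytes at day 28 would answer your colleague directly.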